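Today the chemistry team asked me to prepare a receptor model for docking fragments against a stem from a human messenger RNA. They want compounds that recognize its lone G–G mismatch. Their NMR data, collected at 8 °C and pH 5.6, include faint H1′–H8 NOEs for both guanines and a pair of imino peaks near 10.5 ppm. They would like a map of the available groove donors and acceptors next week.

That map depends on which base edges face outward, so I must settle the pairing first. Reading faint NOEs as anti–anti could send the whole screen after the wrong surface. A Hoogsteen pair alternating between syn–anti and anti–syn can give these same data, because exchange broadens the syn cross peak. Only the anti imino need be bonded, since an exposed syn imino can persist in this cold, acidic buffer.

I'll start there and request the stem with one mismatched guanine replaced by N1-methylguanosine, which should trap that residue in syn. In a carbon–proton correlation spectrum, I want its C8 roughly 4 ppm downfield of helical anti values, backed by an H1′–H8 NOE approaching cytosine H5–H6. Experience with this trap is narrow, so I also need the syn imino to disappear without much change in the rest.

If those checks hold, I'll prepare two unmethylated receptors, one per orientation, bonding the anti imino and amino groups to the syn O6 and N7, respectively. Any map I send before then will be marked provisional.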